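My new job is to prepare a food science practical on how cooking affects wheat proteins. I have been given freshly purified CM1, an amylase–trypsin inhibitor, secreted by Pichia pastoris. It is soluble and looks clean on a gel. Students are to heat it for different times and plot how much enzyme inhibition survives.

Unheated protein must inhibit something first, and Pichia-made CM1 can lack both activities in its name. I will titrate it against α-amylase and trypsin alongside matched buffer and a mock purification, without taking flat curves as proof of misfolding. I will also try α-glucosidase, although the limited support for that target concerns CM3 from human cells and may not transfer. For each enzyme, inhibition is 1 − (rate with CM1 / rate with buffer). If none responds dose-dependently, the class will use native wheat extract with amylase.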